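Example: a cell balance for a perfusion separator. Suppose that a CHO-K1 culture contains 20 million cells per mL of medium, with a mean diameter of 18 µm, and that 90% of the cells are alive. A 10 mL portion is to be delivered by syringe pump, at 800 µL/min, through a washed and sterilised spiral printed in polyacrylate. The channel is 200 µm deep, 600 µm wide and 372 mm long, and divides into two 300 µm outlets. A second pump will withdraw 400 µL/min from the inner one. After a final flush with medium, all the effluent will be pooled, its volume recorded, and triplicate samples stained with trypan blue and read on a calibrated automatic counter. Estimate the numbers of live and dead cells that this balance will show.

I start with 200 million cells, 180 million alive and 20 million dead, and follow one through. It first waits up to 12.5 minutes in the syringe. At this density the oxygen will probably run out within a few minutes, and the cell may then wait about as long again in the withdrawal syringe. CHO cells can live on glycolysis for that long, so I expect their membranes to stay intact if counting is prompt.

While waiting, the cell sinks at roughly half a millimetre per minute. That will make the feed uneven, but emptying the syringe and pooling everything cancels most of the effect. Sediment left in the syringes and fittings could cost a few percent, so I would rinse those as part of the flush.

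Could the spiral itself kill it? The channel holds about 45 µL, so passage takes just over three seconds. I estimate a wall shear stress of roughly 3 to 4 Pa, whereas rupture during such a brief exposure generally takes tens to hundreds of pascals. Even the outlets are over ten cell diameters across, and contact with the washed polymer is fleeting. Trypan blue would miss delayed injury, but one pass this mild is unlikely to cause much.

I therefore expect about 180 million live and 20 million dead cells, still about 90% viable, with recovery perhaps a few percent short. The flush will lower the concentration, so I would mix the pool well and multiply the count by the recorded volume.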